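Does everything counted belong to the thing named? Drug disappearance from liver microsomes is often called metabolism, yet hydrophobic drugs also vanish without being metabolised. That loss differs between preparations for unknown reasons, so a borrowed control can mislead.

Likewise, weight lost on heating polyamine-coated nanotubes in oxygen is called polymer. The tubes probably burn alongside their coating, which a bare-tube blank misses. Both totals contain extras that the control fails to reproduce.

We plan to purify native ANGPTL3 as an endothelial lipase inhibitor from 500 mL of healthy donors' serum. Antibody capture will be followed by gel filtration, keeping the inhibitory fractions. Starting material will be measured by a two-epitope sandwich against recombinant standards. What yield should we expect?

This forecast treats a broad signal as one species, so any other species inflates it. The extra here, like the burning tubes, is real material: apparently inactive full-length monomer, which seems to be serum's main form. The standard, like the borrowed control, doesn't represent the sample, being mostly active trimer. Expect under half the indicated amount even before handling losses, a shortfall easily blamed on the column.

Base the forecast on trimers:

1. Capture and detect with the same N-terminal monoclonal, so that monomers give no signal.
2. Confirm a single early peak in size-fractionated serum.
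3. Spike separately with wild type and monomeric L124A. Only wild type should appreciably enlarge that peak.
4. Multiply serum trimer concentration by 500 mL to obtain the maximum yield.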